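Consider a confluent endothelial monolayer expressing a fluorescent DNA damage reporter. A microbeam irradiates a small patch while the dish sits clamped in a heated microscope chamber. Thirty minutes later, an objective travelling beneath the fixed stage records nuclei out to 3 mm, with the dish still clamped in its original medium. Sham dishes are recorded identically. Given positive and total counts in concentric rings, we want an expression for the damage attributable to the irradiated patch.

Write the percentage positive at distance r as P(r) = B(r) + S(r) − L(r), where B is background, S is the undisturbed bystander response and L is any handling loss. L can arise when live dishes are moved, probably because stirring dilutes the messengers that cells use to relay the signal. Shams measure only B, so subtraction yields S − L.

Here only the objective travels, and the medium stays undisturbed, so L = 0. Ordinary subtraction is therefore correct. In each ring, calculate S(r) = 100 × positive nuclei / total nuclei − sham percentage.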